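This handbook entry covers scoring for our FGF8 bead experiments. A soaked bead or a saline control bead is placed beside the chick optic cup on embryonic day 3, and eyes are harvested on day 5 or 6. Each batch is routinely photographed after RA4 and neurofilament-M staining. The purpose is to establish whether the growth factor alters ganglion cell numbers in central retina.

1. Keep the routine photographs out of ganglion cell totals. Both stains temporarily mark precursors of every neuronal type, some of which mimic ganglion cells in shape and vitreal location.
2. Group eyes by Hamburger–Hamilton stage, and collect 10 µm sections 200 µm from the optic nerve head, because maturity varies with age and position.
3. Incubate with mouse anti-Islet1 (1:50), rabbit anti-Prox1 (1:5,000) and DAPI. At these ages, Islet1 mainly marks ganglion cells, while Prox1 exposes the horizontal cells that share it.
4. Record Islet1-positive nuclei without Prox1 as the main result. Use thin confocal planes and include all depths to capture cells still migrating.
5. On day 6, or whenever beads advance development, omit choline acetyltransferase-positive cells or verify against Brn3a. Step 4 alone admits cholinergic amacrine cells.
6. Check both bead groups for unwanted AP2α overlap and, on day 6, for agreement with Hu C/D, because identity is inferred from markers alone.
7. Set aside eyes harvested on day 7 or later, when Islet1 labels other neurons too widely.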